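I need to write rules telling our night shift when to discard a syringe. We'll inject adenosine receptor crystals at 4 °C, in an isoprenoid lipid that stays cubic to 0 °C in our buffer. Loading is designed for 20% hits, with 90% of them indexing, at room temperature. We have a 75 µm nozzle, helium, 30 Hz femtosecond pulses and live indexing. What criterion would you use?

Most people would fear the lipid crystallizing, as monoolein can, but you are above your host's lower limit.

The subtler issue is setting an acceptance limit from a success ratio that belongs to another operating condition. If an analysis wants objects one at a time, anything that enlarges the observed region lowers its success per detection, even while total successes climb.

Your observed region is the beam's track through the lipid, and temperature can change its length. A rule such as "discard below 80% indexed" could have the crew throwing out excellent syringes.

Probably because it is stiffer, cold cubic phase can form a fatter stream that lumps under the pulses rather than detaching. You may get around double the hits with only 70–75% indexing, the failures probably being overlaps, and still index about 30% of all frames instead of 18%. Those figures are thinly supported, so establish a baseline in a short run at 4 °C, and base the rule on indexed frames per collected frame. Also display −(1 − H)ln(1 − H)/H, the single-crystal share expected at hit fraction H. If indexing falls far below that, have the crew check for false hits or damaged crystals before discarding anything.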